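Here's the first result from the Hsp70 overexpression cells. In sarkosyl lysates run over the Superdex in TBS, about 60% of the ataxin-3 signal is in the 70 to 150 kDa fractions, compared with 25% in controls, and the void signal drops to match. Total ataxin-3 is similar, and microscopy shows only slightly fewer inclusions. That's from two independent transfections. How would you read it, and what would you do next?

It looks like Hsp70 is keeping more ataxin-3 soluble, or making its aggregates easier for sarkosyl to break up. With similar totals and a matching fall in the void, redistribution is more likely than clearance. It's a large shift and worth pursuing, though two transfections make it preliminary.

I wouldn't call the 70 to 150 kDa material oligomers yet. Ataxin-3 is only about 42 kDa, more with an expanded repeat or tag, but its flexible tail makes the monomer run large, and bound detergent can add to that. Monomer is my first guess, followed by an Hsp70 complex, if that survives sarkosyl. Large aggregates are also possible. In detergent-free buffer, prion aggregates can elute near this range, apparently sticking to the resin until the sample's micelles release them. That may not hold for all prions, let alone ataxin-3, so check it by sedimentation.

The microscopy doesn't conflict with a gain in soluble protein. Large inclusions are mostly removed before the column, so the void probably represents smaller aggregates, and inclusions can also shrink without becoming fewer.

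I'd do the following, in this order:

- Run soluble monomeric ataxin-3, ideally the same construct, through the same lysis buffer and column. Coelution would be consistent with monomer. Blot your existing fractions for Hsp70 too, though overlap alone proves little because free Hsp70 runs there as well.
- Repeat the transfection, measuring ataxin-3 in the total lysate, pellet, injected supernatant and fractions. This checks that the percentages reflect a real gain in soluble protein. Add a filter trap for SDS-resistant aggregates.
- Run the load and peak on sucrose gradients alongside monomer. Small species stay near the top. If yours sediments fast, rerun the column with sarkosyl in the TBS, where earlier elution suggests sticking.
- Include an ATPase-deficient Hsp70, such as K71M, with total DNA matched, to test whether the chaperone cycle is needed.
- Mix control lysate with lysate from cells expressing only extra Hsp70. If that reproduces the shift, it can happen after lysis.
- Measure inclusion area and intensity in your existing images, restricting this to Hsp70-positive cells if you can identify them.

If the peak runs ahead of monomer, try co-immunoprecipitation from ATP-depleted, mild detergent lysates, with added ATP as the release control. If the effect holds, inducing Hsp70 after aggregates have formed and ataxin-3 expression is switched off would help distinguish prevention from disassembly.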